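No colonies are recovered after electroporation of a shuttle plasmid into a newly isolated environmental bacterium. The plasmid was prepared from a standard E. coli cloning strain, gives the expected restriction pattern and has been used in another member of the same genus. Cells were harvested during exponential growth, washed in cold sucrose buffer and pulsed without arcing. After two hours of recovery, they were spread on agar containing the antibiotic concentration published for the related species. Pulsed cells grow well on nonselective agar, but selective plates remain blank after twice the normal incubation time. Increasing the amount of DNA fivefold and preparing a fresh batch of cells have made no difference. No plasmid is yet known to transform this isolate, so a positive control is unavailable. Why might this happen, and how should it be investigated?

The best bet is restriction of the incoming DNA, since restriction systems vary widely within a genus and can easily defeat a fivefold increase in DNA. The main possibilities, in order, are these:

- The isolate rejects the plasmid's methylation pattern. Try DNA from a dam dcm E. coli strain, ideally also lacking Hsd methylation, to evade methylation-dependent enzymes. If that fails, sequence the genome and methylome, then remove the recognition sites or protect them with matching methyltransferases.
- The replicon does not function. Try another origin suited to the group, or an integrating construct with about 1 kb of homology.
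- Selection is too harsh or the marker is poorly expressed. Measure the isolate's MIC on your agar, select at 1, 1.5, 2 and 4 times that, since the marker may protect only slightly above it, and extend recovery. Protection can also depend on the drug and medium, so before rejecting the gene, try broth selection and any related drug it should counter (such as carbenicillin for ampicillin), titrating each separately. Then consider a native promoter or another marker.
- DNA is not entering. Good survival may mean that the pulse is too weak, so test roughly 10 to 20 kV/cm and count survivors.

First, compare both DNA preparations at three field strengths, plating at the adjusted antibiotic concentrations with no-DNA controls. Confirm colonies by PCR, since background growth is likelier near the MIC. Transform the related species alongside, if available, to check the plasmid and method.

If plates remain blank, try conjugation with an oriT-bearing vector, which bypasses electroporation and often lessens restriction. Once any transformant is confirmed, re-isolate its plasmid and electroporate the parent: a large gain in efficiency strongly implicates restriction.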